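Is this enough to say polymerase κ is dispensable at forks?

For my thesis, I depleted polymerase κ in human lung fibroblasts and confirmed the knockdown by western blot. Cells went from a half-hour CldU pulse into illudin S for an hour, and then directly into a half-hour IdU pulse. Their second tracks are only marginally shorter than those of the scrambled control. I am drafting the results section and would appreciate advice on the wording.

Best answer: Tracks shorten when forks meet lesions during labeling. Illudin S must first be activated, and its impact grows for hours after removal, so your pulse probably preceded most of the slowing.

Before writing, repeat with CldU, the hour of drug, a wash, roughly three hours in ordinary medium, and finally IdU. Losing connected tracks is a price worth paying. Compare median IdU/median CldU across samples, including vehicle controls on the same schedule. The best delay is not firmly established, so try zero and one hour alongside three in your cells.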